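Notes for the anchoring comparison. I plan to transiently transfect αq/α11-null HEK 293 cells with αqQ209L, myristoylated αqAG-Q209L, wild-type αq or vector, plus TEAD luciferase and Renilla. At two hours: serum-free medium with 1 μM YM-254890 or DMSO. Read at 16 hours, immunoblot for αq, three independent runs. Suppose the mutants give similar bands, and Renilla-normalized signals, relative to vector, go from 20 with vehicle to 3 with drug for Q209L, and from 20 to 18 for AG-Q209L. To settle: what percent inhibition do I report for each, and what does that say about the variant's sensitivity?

Vector is 1 on this scale, so the signal available to inhibit is 19 units for each mutant. Assuming the drug leaves vector unchanged, Q209L loses 17/19, or 89%, and AG-Q209L loses 2/19, or 11%. Without subtracting that baseline, the figures are 85% and 10%.

Could overexpression make the anchored protein look resistant simply by using up the inhibitor? A milliliter of 1 μM drug holds about 6 × 10^14 molecules. As a rough, generous estimate, a few hundred thousand cells with ten million copies each hold a few times 10^12 αq molecules, leaving the drug in at least a hundredfold excess. The bands are also similar, and the same dose suppresses that amount of Q209L well.

A saturated reporter could hide inhibition if AG-Q209L were driving the pathway far beyond its ceiling. To explain the whole gap, though, it would have to lose about 90% of its activity and still deliver almost as much signal as untreated Q209L. That would take roughly ten times the output from a similar amount of protein carrying the same activating mutation. Nothing here suggests that, and the matching bands and vehicle signals are most simply read as comparable starting activity.

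I will calculate inhibition within each run and give the mean and spread of the three. The drop from 20 to 18 may be within ordinary assay variation, and one concentration does not give an IC50 shift, so the claim applies to this dose.

I will report baseline-corrected inhibition of about 89% for Q209L and 11% for AG-Q209L. At comparable expression, the myristoylated variant remains fully active in this assay but is largely resistant to 1 μM YM-254890.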